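Today's reading keeps returning to one idea: an identifier looks exclusive until someone looks where its validators didn't.

In stool from people with short bowel syndrome, several genes taken to indicate bacterial bile acid conversion appear although hardly any product is made. Unrelated bacteria probably supply similar genes, and the capacity gets overcalled.

Then there's γGT-Cre, used to delete genes in mouse kidney. It can also act in the spine while a limb bone tests negative, possibly causing deformities that get ascribed to the kidney. Each tool assigns an outsider's contribution to its intended target.

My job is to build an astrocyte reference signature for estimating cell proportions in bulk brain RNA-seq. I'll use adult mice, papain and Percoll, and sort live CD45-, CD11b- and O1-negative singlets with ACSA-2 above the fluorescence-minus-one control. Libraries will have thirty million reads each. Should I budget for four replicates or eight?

My reference also rests on one positive identifier, and whatever else it selects will recur in every replicate. The dim events are my equivalent of the other bacteria or the spine. Eight samples would just estimate a mixed signature more precisely, and neuronal or vascular RNA in bulk tissue could be apportioned to astrocytes.

The particular fact I need is that ACSA-2-intermediate events carry both neuronal and endothelial RNA through those gates. Fragile neurons don't ensure its absence, possibly because fragments get sorted. I'll separate high from intermediate events, guided by their distinct scatter, and compare high-only, combined and unsorted material by qPCR for Aldh1l1, Syt1 and Tie1. High-only sorting should leave the last two very low. I'll then choose the replicate number from variation among high-only samples.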